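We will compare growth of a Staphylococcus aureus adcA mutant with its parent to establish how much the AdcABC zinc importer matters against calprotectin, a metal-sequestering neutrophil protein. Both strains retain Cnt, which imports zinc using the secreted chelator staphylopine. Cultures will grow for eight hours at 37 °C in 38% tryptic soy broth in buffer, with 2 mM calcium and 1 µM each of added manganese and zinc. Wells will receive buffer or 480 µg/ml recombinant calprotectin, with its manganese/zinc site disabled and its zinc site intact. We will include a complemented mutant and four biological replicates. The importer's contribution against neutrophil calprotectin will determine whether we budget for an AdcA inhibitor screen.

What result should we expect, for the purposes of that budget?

Without AdcA, the mutant depends on Cnt for zinc. Staphylopine is secreted and can compete with calprotectin in solution, whereas AdcA must capture zinc at the cell surface. As long as Cnt is fully active, we would expect it to cover most of the loss.

The calcium also tightens calprotectin's metal binding, but 2 mM resembles extracellular fluid, so that is appropriate. The broth brings zinc beyond the added 1 µM, which might fill the protein. However, 480 µg/ml is about 20 µM of heterodimer, each with one working site, and diluted broth should supply only several micromolar zinc. Restriction should therefore hold.

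Disabling the manganese/zinc site does more than release manganese, because that site also captures ferrous iron and nickel. Native calprotectin can thus restrict several metals that this variant leaves available. The cnt operon is repressed by iron through Fur as well as by zinc through Zur, so full expression requires a shortage of both. With the variant, cells could be short of zinc while iron still holds Cnt partly down. Staphylopine also binds other metals, which could compete with zinc when left free. Both effects would weaken the mutant's remaining route, while the parent could still use AdcABC. Complementation would repair the resulting defect and four replicates could reproduce it, without showing that it depended on the altered protein.

We should therefore expect little or no disadvantage for the mutant against native calprotectin, with a real risk that this assay shows a defect that overstates AdcA's importance. We can be fairly confident that Cnt will compensate against the native protein, but less sure how large the distortion will be, since it depends on the broth's metals. We should add wild-type calprotectin at matched zinc-binding capacity, about 240 µg/ml, and let that comparison decide the spending. Unless a clear defect persists there, a screen against AdcA alone should stay out of the budget.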